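A weak viral RNA signal is easily read as a swab that caught little virus. Yet nasal fluid carries enzymes that can destroy RNA in transit. Collecting directly into water containing a protease keeps the RNA stable for days, probably by digesting those enzymes.

A crystallographer can be misled too. Over weeks in wet ethanol, a normally sturdy trifluoromethyl group can occasionally become a carboxylic acid, so that a handsome crystal contains a different compound. Both samples go on changing between preparation and measurement.

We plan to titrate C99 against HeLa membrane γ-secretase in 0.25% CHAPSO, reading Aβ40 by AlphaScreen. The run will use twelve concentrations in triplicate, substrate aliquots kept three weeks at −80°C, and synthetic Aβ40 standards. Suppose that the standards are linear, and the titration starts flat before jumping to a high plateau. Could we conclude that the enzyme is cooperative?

Like the swab and the crystallising solution, this substrate has had time to change, so the curve might describe its history. Cooperativity would be an unsafe conclusion. Frozen C99, especially after a week, can remain highly active at saturation while low-substrate signals scatter, lag or step. Here the change is probably aggregation, which lets the two assay beads bind different molecules in one clump and inflates the signal where product is scarce. Synthetic standards do not reproduce it.

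Before interpreting the shape:

1. Purify new C99, and start reactions immediately after eluting, neutralising and quantifying it.
2. Serially dilute real low-substrate reactions, matching the C99 concentration in the standards.
3. Accept only a range where calculated concentration times dilution factor stays constant within replicate error.
4. Consider cooperativity only if the lag recurs in these validated data.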